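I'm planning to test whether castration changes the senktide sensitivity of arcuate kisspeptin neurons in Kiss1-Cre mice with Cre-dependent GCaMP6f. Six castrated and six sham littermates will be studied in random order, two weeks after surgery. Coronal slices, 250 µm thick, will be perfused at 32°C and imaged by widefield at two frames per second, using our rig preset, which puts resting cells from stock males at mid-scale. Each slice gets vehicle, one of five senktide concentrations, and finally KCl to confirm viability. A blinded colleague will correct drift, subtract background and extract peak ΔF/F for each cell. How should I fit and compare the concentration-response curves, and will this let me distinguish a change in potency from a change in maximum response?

Whether you can separate potency from maximum depends on the plateau belonging to the neurons, and your preset puts that in doubt. A cell resting at mid-scale can only about double its raw brightness before the camera clips, while GCaMP6f can brighten severalfold. Widefield background softens this, so clipping is not certain, but it would flatten the top of the curve and lower the apparent EC50. Castration may also raise resting calcium, leaving those cells even less room. You could then see greater potency and a smaller maximum with no change in senktide pharmacology, and neither blinding nor fitting would repair it.

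Higher resting fluorescence would also shrink ΔF/F through its denominator, so even an unclipped difference in maximum needs reading alongside baseline brightness and the KCl response. Increased Kiss1 transcription worries me less, because reporter expression normally runs from its own promoter once recombination has occurred. Desensitization between doses is excluded by your single application per slice. That choice does use nearly every arcuate slice a mouse provides, leaving about one per concentration, too few for dependable curves from individual animals.

Before starting, use a pilot castrated mouse to lower the exposure until the brightest senktide and KCl responses stay below about 70% of full scale, then fix that setting for both groups. Average cells within each slice and fit a nonlinear mixed-effects Hill model, with the bottom anchored by vehicle, a shared slope, a mouse random effect on the maximum, and castration effects on both log EC50 and maximum. Report the EC50 ratio and the difference in maxima with confidence intervals. Six mice per group should separate large changes if your concentrations span the rise and plateau in both groups. If either curve is still climbing at the top dose, the two explanations will remain unresolved.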